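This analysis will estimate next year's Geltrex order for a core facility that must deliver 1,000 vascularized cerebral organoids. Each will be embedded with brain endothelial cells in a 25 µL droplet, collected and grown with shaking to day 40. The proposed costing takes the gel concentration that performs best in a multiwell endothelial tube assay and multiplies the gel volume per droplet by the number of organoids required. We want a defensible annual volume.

**Base case.** We will cost production at 80% Geltrex, regardless of the tube assay. Endothelial cells alone scarcely connect at that concentration, but embedded organoids acquire surface networks, conceivably through gel breakdown delivering cells to them. The assay would favor dilute gel and overlook its losses: 60% droplets generally give more branching, but break easily during collection and shaking.

**Calculation.** Annual volume equals 1,000 times the gel per droplet, divided by the fraction of embedded organoids that are usable. Each droplet takes 20 µL at 80% and 15 µL at 60%, giving 20 mL or 15 mL before losses and pipetting waste. Softer gel therefore saves Geltrex only if its usable fraction exceeds three quarters of that at 80%.

**Yield estimate.** Production staff will embed about ten organoids per concentration at equal cell doses, alongside an 80% group without added cells. They will log breakage and assess CD31 on day 40, refining the rough yields as production proceeds.

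**Decision.** We will order for 80%, revising only if 60% withstands routine handling and gives better networks.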